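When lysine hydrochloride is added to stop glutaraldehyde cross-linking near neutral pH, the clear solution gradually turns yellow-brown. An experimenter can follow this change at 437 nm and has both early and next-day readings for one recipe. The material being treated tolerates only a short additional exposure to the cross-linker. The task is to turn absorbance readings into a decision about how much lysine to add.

Baseline-corrected absorbance tracks colored product, so apparent conversion is X(t) = A(t)/A∞, where A∞ is the plateau common to high doses. Sufficient amine sets that plateau, but speed also depends on salt. Since each added lysine brings one chloride, acceleration by amine can be outweighed by slowing from salt. Early X can therefore peak at an intermediate dose, tentatively near 50 mM for 15 mM glutaraldehyde.

Consequently, measure X(t) across 20–200 mM at fixed pH and maximize it at your permitted time. Separate the two influences with 50 mM plus 150 mM NaCl: any lag behind plain 50 mM points to salt.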